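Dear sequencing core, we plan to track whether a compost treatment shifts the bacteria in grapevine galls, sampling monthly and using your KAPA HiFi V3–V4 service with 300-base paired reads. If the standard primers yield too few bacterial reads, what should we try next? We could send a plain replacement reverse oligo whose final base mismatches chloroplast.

Dear colleagues, that swap would put an intentional mispairing into a workflow that repairs mispairings. Once the offending base is cut away, a primer no longer distinguishes wanted from unwanted templates. Our KAPA HiFi makes this repair, so chloroplast could flood back and leave too few bacterial reads to reveal a compost effect. Experience differs among labs, including one unexplained exception in galls, so we should verify the outcome here.

Do try the mismatch, since it can remove nearly all chloroplast without blockers, but have it synthesised with a phosphorothioate bond between the last two bases. Otherwise, ask us to use non-proofreading Taq. Send a few treated and untreated extracts for sequencing with both reverse primers. Only after chloroplast has almost vanished in that pilot should you budget, provisionally, for 30–90% bacterial reads, with the balance largely mitochondrial.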